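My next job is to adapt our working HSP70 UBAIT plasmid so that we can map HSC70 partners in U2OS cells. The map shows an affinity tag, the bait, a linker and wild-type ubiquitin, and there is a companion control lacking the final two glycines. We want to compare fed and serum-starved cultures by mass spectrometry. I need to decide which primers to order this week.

My first thought is to order only the primers for exchanging the bait. But that would leave HSC70 on wild-type ubiquitin, which gives almost no significant partners in U2OS cells. I would be comparing two nearly blank lists. With lysine 48 changed to arginine, I can expect partners in the hundreds or beyond.

The lysine may seed chains that deliver the bait and its catch to the proteasome, or the wild-type fusion may just express or conjugate badly.

Our plasmid's good record doesn't help me, since HSP70 works with either ubiquitin and 85% identity does not carry that over to HSC70. For an unfamiliar bait or another line, I would pilot both forms, starting from K48R. For this combination, the choice is already clear.

The ΔGG control needs the mutation too, so that it differs from the trap only in those glycines. If we later want HSP70 alongside, it can share the K48R backbone.

I'll order primers for both the bait exchange and K48R, and sequence the two finished plasmids before seeding any cells.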